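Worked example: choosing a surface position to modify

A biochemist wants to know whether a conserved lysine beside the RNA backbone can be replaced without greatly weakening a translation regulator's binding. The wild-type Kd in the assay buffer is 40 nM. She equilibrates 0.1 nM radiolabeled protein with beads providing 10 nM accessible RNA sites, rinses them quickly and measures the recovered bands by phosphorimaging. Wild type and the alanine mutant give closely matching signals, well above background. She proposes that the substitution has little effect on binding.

Her reading is sound. Matching bands can mislead when a protein with many RNA contacts is assayed at concentrations far above its dissociation constant. A mutant can then lose considerable affinity and still be almost fully bound. In this experiment, both components are below Kd, so the signal is free to respond, and the usual comparison can proceed.

First, confirm the working range. Because RNA sites greatly outnumber protein molecules, the fraction of protein bound is approximately R/(R + Kd), where R is the site concentration. For wild type, this is 10/(10 + 40), or 20%. A twofold rise in Kd would lower it to 11%, and a tenfold rise would lower it to about 2%. A substantial defect would be plain on the image.

Second, quantify the lanes. Use an exposure within the detector's linear range, subtract the signal from beads lacking RNA, and divide each eluate by its own input. Express mutant recovery relative to wild type, with the variation among independent reactions.

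Third, confirm that the rinses were timed alike. In the absence of rebinding, a fraction exp(−koff × t) remains after time t, where koff is the dissociation rate. A mutant that released RNA faster would lose more signal here, so washing would tend to enlarge such a defect.

Finally, state the conclusion at the precision of the data. If the normalized ratio is close to one and the scatter is small, report that the substitution has little effect on RNA binding under these conditions. This does not establish that the lysine is dispensable in cells, where it might contact another protein.

Findings on backbone-contact substitutions are mixed across laboratories, so check any other position, RNA or buffer separately. If an exact mutant Kd is needed, extend the assay across a range of RNA concentrations.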